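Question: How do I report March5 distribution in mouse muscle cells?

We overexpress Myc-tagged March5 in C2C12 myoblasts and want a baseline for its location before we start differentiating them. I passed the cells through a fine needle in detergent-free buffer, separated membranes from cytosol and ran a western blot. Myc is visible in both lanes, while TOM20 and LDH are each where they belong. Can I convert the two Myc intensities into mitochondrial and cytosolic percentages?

Best answer: A fractionation blot shows where a protein ended up after lysis, and March5 can leave its membrane along the way. Although it spans the bilayer four times, a sizable share may become soluble, making your mitochondrial percentage too low even with perfect markers. No fixed correction exists.

Repeat the preparation quickly on ice with NMS-873 in the lysis buffer, starting at 10 µM, beside a vehicle control. This inhibits p97/VCP, the ATPase suspected of pulling March5 out. Keep it out of the culture medium, where it would block real movement.

After removing nuclei, collect a mitochondria-rich pellet at 3,000 × g and a peroxisome-rich pellet at 100,000 × g. Load both pellets, the final supernatant and the input by equal cell equivalents, adding PMP70 to your markers. Check that the fractions add up to the input, then calculate supernatant/(both pellets + supernatant).

If the inhibitor lowers that value, release during handling is likely. Otherwise, vary the dose and the homogenate's standing time. The evidence comes from tagged protein in human cells, and the inhibitor's own contribution is unproven, so confirm your baseline by imaging intact myoblasts.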